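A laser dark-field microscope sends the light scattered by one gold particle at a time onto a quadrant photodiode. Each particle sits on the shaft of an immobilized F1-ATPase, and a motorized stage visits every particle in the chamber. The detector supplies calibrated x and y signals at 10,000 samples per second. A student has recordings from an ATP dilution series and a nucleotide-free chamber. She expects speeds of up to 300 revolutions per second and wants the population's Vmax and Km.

**1. What is the usual analysis, and where does it go wrong?**

One normally keeps particles that draw a ring and follows their angle over time. This can reject most real rotors and retain slower ones. Vmax may fall by roughly a fifth with no warning from Km or the residuals. Following the angle of every particle fails too, because noise carries small orbits across their centers and revolutions go uncounted. A photodiode is as vulnerable to this as a camera.

**2. What should the student do with her signals?**

She should use directional spectra both to identify rotors and to measure them. After excluding pairs by brightness or orbit radius, along with records that switch particles, she computes the two-sided power spectrum of z = x + iy. Power in the motor's direction is F, and power in reverse is R. Nonrotational noise feeds both equally on average.

She scores each record as sum(F − R)/sum(F + R). The sums end at 5,000 Hz and begin at 10 Hz or 5% of the typical rotation rate, whichever is smaller. If a particle pauses, she fits a robust piecewise trend to its angle and retains the longest interval above one-third of its maximum speed. A Gaussian fitted to that interval's F − R is centered on the speed.

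Initially, she demands scores of at least 0.15 for the record and 0.2 for the interval, plus a Gaussian area of at least 80% of the difference spectrum's area. No ring is needed. She averages accepted speeds by concentration and fits the Michaelis-Menten equation.

**3. How can she tell whether to trust the answer?**

A plot of score against apparent angular speed should be symmetric about zero without nucleotide and grow a one-sided tail with ATP. She tightens thresholds until almost no controls survive and mirrors them to estimate false positives.

On clean records, with at most 2% of points inside one-third of the orbit radius, angular and spectral speeds should agree. Comparing those records' spectral speeds with the other rotors' then measures the selection bias, whose size is not well established across instruments. Rotation must be sustained, mainly one-way, and well below 5,000 Hz.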